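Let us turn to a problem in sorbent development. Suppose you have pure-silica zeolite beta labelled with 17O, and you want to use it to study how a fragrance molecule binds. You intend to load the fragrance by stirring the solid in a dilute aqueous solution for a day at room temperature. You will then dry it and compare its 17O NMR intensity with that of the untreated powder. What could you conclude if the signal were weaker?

You could not yet blame the fragrance, because you might simply have less 17O. Calcined pure-silica AFI, CHA, FER and MFI all trade framework oxygen with room-temperature water, hydrophobic though they are. In CHA, plain water washes an existing label out. Often the diffraction pattern and the 29Si spectrum scarcely move, so an intact crystal is no proof of an intact label.

Beta is outside that list, and its behaviour isn't established, which gives you no licence to assume it is safe. So what do you do? Try first to keep your labelled beta dry, verifying its enrichment when you use it, and develop the aqueous loading on unlabelled solid.

When the labelled material has to get wet, spend a little on a control. Stir half of that portion for the day in ordinary water without fragrance, and leave half dry. Dry them identically and compare short-flip-angle 17O magic-angle-spinning signals per gram of zeolite. A deficit beyond the scatter is lost label.

Then remeasure your wetted sample against a known standard before you interpret any binding.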